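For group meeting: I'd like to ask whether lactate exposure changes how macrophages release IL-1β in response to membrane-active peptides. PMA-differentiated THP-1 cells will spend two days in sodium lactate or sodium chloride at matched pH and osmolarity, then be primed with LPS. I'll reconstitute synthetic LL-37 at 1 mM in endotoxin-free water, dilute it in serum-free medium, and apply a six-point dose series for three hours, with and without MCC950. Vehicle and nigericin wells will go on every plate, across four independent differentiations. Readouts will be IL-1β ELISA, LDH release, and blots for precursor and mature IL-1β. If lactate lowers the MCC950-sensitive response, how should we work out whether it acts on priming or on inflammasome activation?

A smaller MCC950-sensitive response could mean less precursor, less NLRP3 or poorer inflammasome assembly, and secreted IL-1β alone cannot tell us which. Nigericin helps because it draws on the same primed state. If its response holds while the LL-37 response falls, a general priming defect becomes unlikely, whereas a fall in both leaves either explanation open.

Could the reagents mislead us? LL-37 damages membranes and can spill precursor that the ELISA partly detects, but MCC950, LDH and the mature band should distinguish that from processing. It also binds LPS, although by then priming has happened and the medium has been replaced. The synthetic peptide probably carries trifluoroacetate, but dilution into buffered medium should make its acidity minor, and both groups receive the same amount. Lactate is a substrate in the LDH assay, yet little should survive the medium change, and the assay supplies it in excess. Sodium load and osmolarity are already matched.

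Our real difficulty is when we take the lysate. After three hours with LL-37, cellular precursor reflects cleavage and leakage as well as synthesis, so a weak band could look like poor priming when the protein has simply left. Vehicle wells avoid that problem, since they have been primed and handled identically without a trigger. They may drift somewhat over three hours, but should give us a fair comparison of what the cells had available.

So we run the design as planned and probe the vehicle lysates for NLRP3 alongside pro-IL-1β, normalised to total protein. If either falls with lactate and the nigericin response falls too, we favour priming, without excluding an additional later effect. If both hold while mature IL-1β drops, we favour activation, with nigericin telling us whether the effect lies in the shared machinery or in how cells respond to LL-37.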